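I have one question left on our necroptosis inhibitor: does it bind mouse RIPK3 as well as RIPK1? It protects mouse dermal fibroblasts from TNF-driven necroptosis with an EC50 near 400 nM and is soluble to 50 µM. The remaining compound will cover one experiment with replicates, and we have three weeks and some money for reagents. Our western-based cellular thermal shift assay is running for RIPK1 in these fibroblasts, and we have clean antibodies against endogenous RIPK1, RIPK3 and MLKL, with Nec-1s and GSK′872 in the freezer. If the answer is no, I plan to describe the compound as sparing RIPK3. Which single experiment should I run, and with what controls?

Start with the sentence you hope to write. To say that the compound spares RIPK3, you need an experiment in which binding would reliably have produced a signal.

The thermal shift assay is tempting because it is running and your antibodies are clean. Permeability is little worry, since the compound protects these cells, and solubility lets you exceed the EC50 a hundredfold. But the assay reports a change in heat-induced aggregation, and a ligand can occupy a protein without measurably changing that. Full-length RIPK3 has its own unfolding behaviour and partners, so a RIPK1 shift cannot tell you what to expect from it.

Would GSK′872 rescue the comparison? A shift would show that RIPK3 can be stabilized by that molecule. Yours may bind a different conformation with different thermal consequences, so a flat result would remain ambiguous, with your compound gone.

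Blotting for MLKL activation does no better, because blocking RIPK1 already shuts down the TNF pathway upstream. A purified kinase activity assay separates the two enzymes, but measures inhibition, and you asked about binding.

Displacement of an active-site probe comes closer. With the probe near its dissociation constant, failure to displace it puts a numerical limit on affinity at that site. Back-pocket binders generally register too, because they overlap the probe or favour a conformation that excludes it. A remote site could escape detection, but that is a less likely way for a RIPK1 inhibitor to bind a related kinase. Species matters more, since these inhibitors can distinguish human from mouse proteins. Your budget and three weeks should allow you to buy the mouse reagents or commission the assay.

I would run one probe-competition binding experiment on recombinant mouse RIPK3, titrating in triplicate to 30 µM against matched vehicle. Include two controls: GSK′872 to establish displacement from RIPK3, and a parallel mouse RIPK1 arm with your compound and Nec-1s. If those work and RIPK3 stays flat, report no detectable active-site binding up to 30 µM, with the selectivity margin. I am fairly confident this will give you a defensible answer either way.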